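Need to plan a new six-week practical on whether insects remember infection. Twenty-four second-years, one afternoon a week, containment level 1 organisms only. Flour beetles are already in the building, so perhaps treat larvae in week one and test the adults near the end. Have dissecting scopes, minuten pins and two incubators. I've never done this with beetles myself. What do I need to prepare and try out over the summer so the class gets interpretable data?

Your plan is workable, and the main summer job is finding a challenge that reliably kills about half the control adults. I'd use Bacillus thuringiensis, confirming the strain's level 1 status locally, and score survival.

First, time development at 30°C in flour with 5% yeast. Late larvae should be adults within three weeks. Practise pricking chilled animals with minutens mounted in handles, larvae between segments and adults between head and pronotum, until saline alone kills under 10%.

Next, try pins dipped in roughly 10⁹, 10¹⁰ and 10¹¹ cells per ml on 30 adults each. Then run the whole schedule twice, once with a novice, comparing untouched larvae, saline-pricked larvae and larvae pricked with heat-killed bacteria. Use fresh vegetative cultures and plate the killed preparation, since spores survive boiling.

In class, prime in week one, check development and practise in weeks two and three, challenge in week four, score in week five and analyse in week six. Twelve pairs each treating 12 larvae per group gives 144 per treatment before losses. Give a quarter a saline challenge, house beetles singly with flour in coded 96-well plates, and split every treatment across both incubators.

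Set up egg lays about three weeks before term, and prime spares yourself. If protection doesn't survive metamorphosis in your pilots, prime adults and challenge a week later. Priming varies among beetle stocks, so present it as an open question.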